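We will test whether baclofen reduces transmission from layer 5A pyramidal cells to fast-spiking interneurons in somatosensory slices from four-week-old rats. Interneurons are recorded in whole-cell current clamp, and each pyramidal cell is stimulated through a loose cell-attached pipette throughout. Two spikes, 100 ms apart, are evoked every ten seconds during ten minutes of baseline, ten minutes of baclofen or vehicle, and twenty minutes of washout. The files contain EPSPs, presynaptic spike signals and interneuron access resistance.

The natural first analysis is to compare each connection's response in drug with its own baseline, and that is the right analysis here. An early baseline becomes misleading when a layer 5A pyramidal cell is held in whole-cell mode, because dialysis appears to raise its release probability for 20–30 minutes and the growth can conceal inhibition. Our loose cell-attached pipette leaves the presynaptic membrane intact, so that cell is never dialysed. We therefore need neither a 30-minute wait nor experiments replacing each partner, and will proceed as follows.

1. We will retain sweeps in which both stimuli produced a single presynaptic spike, so that missed spikes are not counted as release failures.

2. We will apply routine quality checks, requiring a steady baseline and resting potential and no more than a 15% change in the interneuron's access resistance. Exclusions will be made blind to treatment.

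3. We will measure both EPSPs from the voltage just before each response, keeping synaptic failures in the averages. Time courses will be plotted in five-sweep bins.

4. For each connection, we will calculate percentage inhibition as 100 × (1 − mean treatment EPSP1 / mean baseline EPSP1). The baseline will comprise all accepted pretreatment sweeps, and the treatment window will be the last five minutes of application.

5. In the same windows, we will calculate the failure fraction and the paired-pulse ratio, defined as mean EPSP2 divided by mean EPSP1. Increases in both would support reduced release, although they would not prove a presynaptic site.

6. We will compare inhibition between baclofen and vehicle, using one connection per slice and accounting for slices from the same animal. We will report the difference with its 95% confidence interval, together with recovery during the last five minutes of washout.

A reduction beyond that in vehicle will be read as inhibition by baclofen.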